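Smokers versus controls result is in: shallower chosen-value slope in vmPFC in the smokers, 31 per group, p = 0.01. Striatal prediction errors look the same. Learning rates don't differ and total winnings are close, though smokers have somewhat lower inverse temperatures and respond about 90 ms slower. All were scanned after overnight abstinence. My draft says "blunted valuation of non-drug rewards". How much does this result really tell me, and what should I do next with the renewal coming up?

It gives you moderate evidence that vmPFC tracks your model's chosen values less strongly in abstinent smokers. "Blunted valuation of non-drug rewards" goes further than that. With 31 per group the effect size is imprecise and probably overestimated, and I'm assuming the region was chosen independently of the group difference.

There are four explanations I'd weigh before a lasting valuation deficit.

1. Withdrawal is the leading one. Overnight abstinence impairs attention, which could produce slower, noisier choices and a weaker value signal together. Smoking status and withdrawal are confounded here, so check whether slopes follow craving, withdrawal scores or lapses, if you have them.

2. The model may describe smokers less well. A less accurate value regressor flattens the slope even when neural coding is intact. Lower inverse temperature can mean either smaller subjective values or noisier choices, which standard models can't separate. Compare fit between groups, try lapse and perseveration terms, and rerun with common parameters and identical regressor scaling.

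3. Response time or data quality could contribute. Add trialwise RT without orthogonalisation, and compare motion and vmPFC dropout.

4. The difference could lie in confidence, which rises with chosen value and also correlates with vmPFC activity. If smokers' confidence grows less as they learn, their slope could flatten with valuation intact. Checking this takes ratings, since RT and accuracy are poor substitutes.

The similar prediction errors argue somewhat against globally weaker BOLD, but claiming specificity needs a direct test of the difference between the two group effects. Similar winnings say little, since they are often insensitive to modest changes in choice noise.

For now I'd write "reduced vmPFC sensitivity to chosen value in overnight-abstinent smokers", and report the behavioural differences alongside it. Run the reanalyses before submitting, starting with common parameters and RT.

For the renewal, use this as preliminary evidence for a state versus trait study. Scan smokers both abstinent and satiated, in counterbalanced order with CO verification, and scan controls twice too. Collect a confidence rating after each choice, before feedback, and test whether the group difference survives with confidence and chosen value in one GLM, both z-scored and unorthogonalised. Include a direct valuation measure such as willingness to pay, and power for a smaller effect than you observed. Add cigarette rewards if you want to claim anything specific to non-drug rewards. If money is tight, pilot the abstinence manipulation behaviourally first.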